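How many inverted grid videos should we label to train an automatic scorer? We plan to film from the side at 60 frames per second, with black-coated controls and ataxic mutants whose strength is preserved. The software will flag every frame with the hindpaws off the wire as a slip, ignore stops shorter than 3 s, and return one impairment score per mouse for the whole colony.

**Best answer:** Settle what the labels mean before deciding how many to make. Your rule assigns failure to a posture, and the same posture can arise from losing control or from having control to spare. Only the competent can probably afford to drop a support, so a detector of dropped supports may end up detecting competence.

In your colony, the controls are the ones likely to travel around the grid and hang by their front paws. The mutants will tend to stay hooked on. A perfectly trained scorer would then call the controls impaired, and more training videos would only make it do so more consistently.

Hindlimb release with the forepaws holding should provisionally count as better function, so give it its own label and exclude it from the impairment score. Use other labels for clear missed grasps and for grip loss followed directly by a fall. Ataxic mice also make pauses averaging under 3 s, many of which your filter would delete, so try 1 s and fix the value on coded pilot clips. These patterns come from just one model, so check them against beam performance within each genotype. Then add labelled videos until the software agrees with a blinded observer on each category in mice it hasn't seen.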